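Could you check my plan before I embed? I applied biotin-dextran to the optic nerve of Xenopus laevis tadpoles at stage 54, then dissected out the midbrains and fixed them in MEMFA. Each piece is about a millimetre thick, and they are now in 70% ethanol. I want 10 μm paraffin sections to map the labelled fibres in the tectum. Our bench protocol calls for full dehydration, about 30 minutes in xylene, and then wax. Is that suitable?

Keep your bench protocol, including the short xylene step. Overnight clearing for 12–16 hours is reported to help with Xenopus blastulae and gastrulae, possibly because their densely packed yolk exchanges solvents slowly. Your tadpoles are at stage 54 and used up their yolk long ago, so that reason does not apply to their brains. No benefit has been shown for such tissue, and the ordinary warning about brittleness stands. Dehydrate fully, clear for about 30 minutes until the pieces are translucent, then infiltrate, embed and cut as planned.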